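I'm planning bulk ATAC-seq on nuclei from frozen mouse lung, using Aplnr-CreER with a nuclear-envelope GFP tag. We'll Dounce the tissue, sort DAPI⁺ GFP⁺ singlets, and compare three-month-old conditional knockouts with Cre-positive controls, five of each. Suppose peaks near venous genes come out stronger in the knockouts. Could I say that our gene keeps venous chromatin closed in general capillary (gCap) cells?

You would be assigning a pooled signal to the commonest cell that your tag marks. Whenever a tag also marks a few relatives, a stronger signal has competing explanations: the main population changed, the relatives changed, or the relatives became more numerous. Pooling erases the information that distinguishes them.

In your experiment the relatives include venous endothelium, where those sites are presumably open already. Cre can delete your gene there as well. If those cells expand, the peaks could grow without any change in a capillary. Such a minority can matter, as deleting Lats1/2 with this driver gives mostly venous lesions.

About 96% of Aplnr-CreER-labeled lung cells lie in the capillary bed, with the rest in veins and arteries, though imaging may miss the finest branches. Even a whole-cell CD31⁺ GFP⁺ sort should be called gCap-enriched. I'd suspect similar carryover in nuclei, by an unknown amount, and an open Gpihbp1 locus won't exclude it because labeled venules express that gene.

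Surface gates aren't available for nuclei, so with frozen material, run single-nucleus ATAC and ask whether the peaks rise inside the gCap cluster. With fresh lungs, you could try sorting CD157⁻ Kit-high cells from the CD31⁺ GFP⁺ population before extracting nuclei. Validate that gate in both genotypes by checking for depletion of Slc6a2, Amigo2 and Gja5.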